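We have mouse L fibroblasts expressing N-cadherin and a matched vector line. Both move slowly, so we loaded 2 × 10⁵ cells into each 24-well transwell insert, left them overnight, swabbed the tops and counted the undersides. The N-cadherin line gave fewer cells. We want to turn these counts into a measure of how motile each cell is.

The natural first step is to divide one count by the other. Consider, though, how a count arises. Roughly, M = N × f × p, where N cells are seeded, a fraction f stay free of neighbours, and a free cell crosses with probability p. With equal seeding:

M(test)/M(control) = [f(test)/f(control)] × [p(test)/p(control)].

Only the last factor is motility. A cadherin can lower f by holding cells together on top, enough to make a faster line look slower. We therefore need f near one in both lines.

Contacts increase with time and with coverage, which is N × footprint ÷ membrane area. For 15 µm cells on 0.33 cm², 2 × 10⁵ cells fill the membrane, whereas 2 × 10⁴ cover a tenth.

So seed 2 × 10⁴, and fix at the earliest countable time, checking before swabbing that both lines remain mostly single. Make up low counts with whole membranes and extra inserts. Because this model is only approximate, run 2 × 10⁵ alongside for the same duration. If the ratios differ, report both and take the sparse one as the better motility estimate.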